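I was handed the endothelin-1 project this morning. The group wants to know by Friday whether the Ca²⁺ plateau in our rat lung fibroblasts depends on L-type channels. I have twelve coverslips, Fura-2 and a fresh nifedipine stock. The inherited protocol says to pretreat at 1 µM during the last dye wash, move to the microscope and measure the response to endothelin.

A rushed figure could label a smaller plateau as channel block when nifedipine had merely raised my baseline or run down the stores. The drug can elevate Ca²⁺ in lung fibroblasts unaided. That rests on little evidence, but this protocol would never show me whether ours do it.

I'll spend the first coverslips on 50 mM KCl, swapped for equimolar NaCl, with endothelin afterwards. If only endothelin works, I'll report that L-type entry is unlikely and move to Ca²⁺ removal and add-back.

If potassium works, pretreatment moves onto the microscope. I need two minutes of untreated baseline, then ten recorded minutes of nifedipine from a foil-wrapped reservoir, plus matching vehicle runs. I'll plot each cell's 340/380 ratio minus its pre-drug average.

Any convincing rise over vehicle means switching to an unrelated blocker and checking that alone too. A flat trace means I can add endothelin with the drug still flowing. I'll say yes only if a silent blocker reduces both the potassium and endothelin signals across coverslips, so I should plate more today.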